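Leave magnesium out of the buffer, and cultured intestinal glands can quickly come off their dish, probably because their adhesion proteins need it. Glands lost during washing take their hormone with them, so the assay reports a weak signal from what may have been a healthy culture.

Hydrogel microneedles must stay in skin to swell and pass a drug. Under a liquid reservoir, a loosely weighted array can rise out, making the drug look impermeant, whereas a clamped grid usually holds it. Both assays depend on a contact that can fail midway.

**Apply it**

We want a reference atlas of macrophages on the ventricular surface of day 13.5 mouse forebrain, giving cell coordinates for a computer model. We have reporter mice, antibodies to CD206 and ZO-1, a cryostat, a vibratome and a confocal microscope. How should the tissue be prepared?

The targets have no surrounding tissue, and weak contacts tend to give way as solutions change.

| Part | Glands | Needles | Brain |
|---|---|---|---|
| Attached object | Gland | Array | Macrophage |
| Base | Dish | Skin | Ventricular lining |
| False reading | Little hormone | No permeation | Sparse or floating cells |

An unprotected preparation would therefore build false gaps into the model.

Slide-mounted cryosections look safe, but they too lose and relocate these macrophages. The remedy resembles the grid more than a change of buffer, since it is physical restraint. Embed the brain with its ventricles closed and cut 500 µm vibratome slices. Re-embed every slice, piloting 2–3% low-melting agarose near 37°C, and only then immunostain. This keeps density and position near their in vivo state. Before recording coordinates, compare reporter images taken before and after staining, which should show the same cells in the same places.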